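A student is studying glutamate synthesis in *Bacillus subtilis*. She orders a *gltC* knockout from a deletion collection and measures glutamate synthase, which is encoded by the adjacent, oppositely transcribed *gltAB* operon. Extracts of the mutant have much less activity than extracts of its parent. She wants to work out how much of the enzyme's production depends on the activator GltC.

Model activity as proportional to G × R, where G represents the target's intactness and R its activation. The mutant-to-parent ratio is then (G′/G) × (R′/R), which measures regulation only if G′ = G. But recombination replaces everything between the construction primers' homology arms, possibly including neighboring DNA. If G′ is zero, the ratio is zero whatever GltC does.

She must therefore locate both arms in the parent genome and compare the interval with the current annotation. If it reaches *gltAB* or its control region, she should build a narrower deletion inside *gltC*, sequence its junctions and measure again.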